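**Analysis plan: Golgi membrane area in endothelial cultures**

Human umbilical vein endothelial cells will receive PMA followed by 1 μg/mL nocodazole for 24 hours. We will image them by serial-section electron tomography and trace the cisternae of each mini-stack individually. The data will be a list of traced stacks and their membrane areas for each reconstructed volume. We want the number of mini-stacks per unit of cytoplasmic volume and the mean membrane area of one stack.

Stack counts can go wrong after this treatment when each dispersed fluorescent object is taken as one stack. Nocodazole can leave endothelial mini-stacks paired as well as single, and a pair counted once lowers the number and raises the amount per stack. Labs differ in their results on pairing, so work based on unresolved objects needs a check in its own cells.

Here, every stack is resolved and traced from its own cisternae. Two stacks lying side by side will enter the list as two, each with its own area. However common pairs may be in these cultures, the unit counted is already the stack, as anyone can verify from the tracings. Applying a pairing factor would introduce an error.

We will therefore divide the number of traced stacks by the reconstructed cytoplasmic volume, and divide their total membrane area by their number. Both values will be calculated for each cell and summarized across independent cultures. We will report them directly as stack density and area per stack, without correction.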